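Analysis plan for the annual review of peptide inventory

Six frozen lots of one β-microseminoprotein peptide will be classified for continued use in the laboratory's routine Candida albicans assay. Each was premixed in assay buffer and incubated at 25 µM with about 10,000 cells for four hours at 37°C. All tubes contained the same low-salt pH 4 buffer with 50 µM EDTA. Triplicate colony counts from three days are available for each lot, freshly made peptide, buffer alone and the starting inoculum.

Ranking lots by pooled raw counts would mistake daily differences in inoculum for differences in potency. Each lot will therefore be compared with its own day's control.

A further concern with stored β-microseminoprotein peptides arises when they are assayed without a chelator. Bound trace calcium is thought to suppress killing, so that sound material appears spent. Here, every lot was premixed in buffer supplying a twofold molar excess of EDTA, and the control contained the same amount. That masking is already dealt with, and the ordinary comparison of peptide with buffer is appropriate. No additional treatment arm is needed.

The analysis will proceed as follows.

1. Counts will be converted to colony-forming units per tube using the dilution and plated volume. Plates without colonies will be reported as below the detection limit.
2. Triplicates will be averaged within each day, and days will be treated as the independent repeats.
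3. A day will be accepted if fresh peptide kills and the buffer control shows no substantial loss relative to the starting inoculum.
4. Percent killing will be calculated as 100 × (1 − mean count with peptide / mean count with buffer).
5. The pass mark will be fixed from the fresh peptide's performance and variability before the stored lots are examined. One mark suffices because all lots share a sequence.
6. Each lot will be reported with its three daily values and their mean.
7. Lots that consistently pass will be retained, and those that repeatedly fail on accepted days will be discarded. Lots with mixed outcomes will be assayed again under the same conditions.

The report will state the buffer composition, since the classifications apply to the routine assay and do not establish activity without a chelator. It will not assign a chemical cause to any failure, because colony counts cannot distinguish degradation from an incorrect stock concentration.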